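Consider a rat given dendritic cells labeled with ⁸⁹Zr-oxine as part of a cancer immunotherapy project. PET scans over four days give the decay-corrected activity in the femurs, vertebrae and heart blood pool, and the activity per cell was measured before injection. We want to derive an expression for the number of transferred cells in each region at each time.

Usually one divides activity by activity per cell, but dying cells release zirconium, which circulates and lodges in bone. Thus signal = cell-bound metal + released metal. Controls reveal the second term without removing it. Excretion shrinks it, so give intramuscular deferoxamine 30 minutes before the cells, then three times daily throughout imaging. Live cells apparently keep their label, so the division becomes approximately valid, although some background remains. The mouse dose, 50 mg/kg, needs piloting in rats alongside an unchelated group. For ⁶⁸Ga, deferiprone works better.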